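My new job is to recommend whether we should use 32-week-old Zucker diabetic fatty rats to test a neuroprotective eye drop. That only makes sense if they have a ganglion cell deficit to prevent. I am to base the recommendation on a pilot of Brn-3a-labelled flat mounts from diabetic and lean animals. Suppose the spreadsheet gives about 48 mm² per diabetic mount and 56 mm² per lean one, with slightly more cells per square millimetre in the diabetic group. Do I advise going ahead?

The area column is what stands out: the diabetic mounts would be about a seventh smaller. Rat ganglion cells are roughly three to six times denser in central and mid-peripheral retina than at the edge, so dividing by each mount's own area doesn't make these groups comparable. Omitting the outer 30% lifts the mean by nearly a fifth without altering a single cell. I can't base a drug study on that spreadsheet yet.

First I'll plot area by group and have someone inspect the coded mounts for an intact ora serrata. Diabetic ZDF mounts do tend to be smaller, perhaps because more rim is lost in dissection, though the retinas may just be smaller. If the small ones have complete rims, that points to smaller eyes or shrinkage, and I'll use total counts or regions scaled to the disc-to-ora distance.

If coverage differs, I need the cell maps and the superior marks made at dissection. I'll centre each map on the optic disc and turn superior upward. To close the relief cuts, I'll bin pixels into 1 µm rings around the disc, order each ring by angle from superior and drop the empty pixels. Then I'll keep only the area present in every mount, average each retina's density there, and compare groups with one value per rat. Whole-mount density goes in the next column.

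I expect a diabetic excess of around a tenth to shrink to a few percent. I shouldn't expect a deficit to emerge, because neither measure shows a significant diabetic difference in these rats at this age. My recommendation will also say that the comparison leaves the excluded periphery unexamined.

Unless the pilot shows a convincing deficit once coverage is accounted for, I'll advise against using ganglion cell density at 32 weeks as the endpoint for the eye drop.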